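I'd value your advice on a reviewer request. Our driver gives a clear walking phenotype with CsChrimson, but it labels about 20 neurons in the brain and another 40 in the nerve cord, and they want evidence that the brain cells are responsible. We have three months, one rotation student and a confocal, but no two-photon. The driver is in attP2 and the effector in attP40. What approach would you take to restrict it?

I'd use tsh-Gal80 to suppress nerve cord expression and test whether the walking phenotype survives. It adds only one transgene and fits comfortably into three months.

1. Order it now, along with the backup stocks below. Since tsh-Gal80 and attP40 are both on the second chromosome, build a stock with tsh-Gal80 and your third chromosome driver, then cross that to CsChrimson. Allow six to eight weeks to reach testable flies.
2. Meanwhile, stimulate decapitated flies of your existing genotype. A persisting response implicates the cord, although losing it is weaker evidence for the brain. Severed descending axons can also still respond.
3. Image about ten brains and cords using the effector's fluorescent tag, and count cells. tsh-Gal80 can miss cord neurons or suppress some brain ones.
4. Test about 20 to 30 flies each of the restricted genotype, the unrestricted one and parental controls at identical light intensity, after three days in darkness on 0.2 to 0.4 mM all-trans-retinal.

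If suppression is incomplete, use Otd-nls-FLP with a FLP-dependent CsChrimson to limit expression to the brain, checking that your cells are retained. Make this your first choice if the driver is a split-Gal4 with a p65 activation domain, which Gal80 won't repress. Time permitting, Otd-nls-FLP with a flip-in Gal80 gives the complementary cord-only experiment, which would make the reply especially convincing.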